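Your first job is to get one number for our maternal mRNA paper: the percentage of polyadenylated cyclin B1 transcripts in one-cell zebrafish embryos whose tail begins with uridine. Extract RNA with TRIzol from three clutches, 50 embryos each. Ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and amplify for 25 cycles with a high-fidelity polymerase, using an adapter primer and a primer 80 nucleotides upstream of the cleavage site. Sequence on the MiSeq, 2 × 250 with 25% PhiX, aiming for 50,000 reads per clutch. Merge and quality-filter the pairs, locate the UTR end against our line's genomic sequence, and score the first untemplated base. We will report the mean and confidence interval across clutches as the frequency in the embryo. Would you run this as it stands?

Input is unlikely to be limiting, because cyclin B1 is an abundant maternal message and 1 µg of RNA should contain ample copies. Depth is also adequate, since even an illustrative frequency of 1% would give 500 reads per clutch. Adapter ligation avoids oligo(dT) selection, and ligase preferences act at the far end of the tail, usually well away from the scored base. Using the line's own genome prevents polymorphisms from being called additions. An added U that matches the next genomic base remains invisible, but that is a limit of defining the tail as untemplated.

The harder issue is whether every ligated molecule has the same chance of being counted. Cyclin B1 undergoes cytoplasmic polyadenylation during oocyte maturation, so tails in the embryo can be long and varied. A short-tailed molecule copies easily through 25 cycles, clusters efficiently and yields two clean reads. A long-tailed one presents a homopolymer on which even a proofreading polymerase slips. On the sequencer, the read from the adapter side must cross that whole run before reaching the junction, and typically loses quality on the way. The pair is then more likely to fail merging or filtering, although the read from the UTR side recorded the first tail base cleanly after only about 80 nucleotides.

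These losses would be harmless if the first base were unrelated to tail length, but that cannot be assumed. Uridylation favors short tails, and a U at the junction could mark a molecule that was deadenylated, uridylated and perhaps only partly extended again. There is therefore a real risk of overcounting such molecules, although the size of any error is unknown. All three clutches would share it, so a narrow confidence interval would offer no protection.

The protocol should not run quite as it stands, and confidence in that judgment is high. Keep the extraction and ligation, but score the unmerged UTR-side read, filtering on quality only around the junction and requiring a short downstream A run to establish polyadenylation. Before ligation, spike in a known mixture of tagged synthetic RNAs with short and long tails, each with and without an initial U. Report the percentage as the frequency in the embryo only if these are recovered evenly or the measured bias has been corrected.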